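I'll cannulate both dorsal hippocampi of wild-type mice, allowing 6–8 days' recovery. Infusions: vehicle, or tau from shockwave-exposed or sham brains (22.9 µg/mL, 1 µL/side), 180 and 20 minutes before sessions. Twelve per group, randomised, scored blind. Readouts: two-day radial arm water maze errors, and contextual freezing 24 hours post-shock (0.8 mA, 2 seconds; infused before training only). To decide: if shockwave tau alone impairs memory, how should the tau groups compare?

The key comparison is shockwave tau against sham tau, since these groups share surgery, infusion volume, timing and protein dose. Vehicle shows whether sham tau does anything by itself.

Could altered vision, swimming, motivation, shock sensitivity or activity masquerade as poor memory? Any effect of cannulation or infusion is shared, so it would have to be specific to shockwave tau. Each infusion delivers only about 23 ng per side locally into dorsal hippocampus, an unlikely route to impaired sight, limb function or pain detection. Arm-entry errors depend less on swimming speed than latency does, and 0.8 mA is well above the detection threshold. Hippocampal disruption can increase activity, but freezing is measured a day after the last infusion, when an acute effect should have subsided. Worse performance in both a swimming task and an immobility task would be most simply explained by their shared dependence on hippocampal memory.

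All groups should begin the maze making similar numbers of errors. Vehicle and sham-tau mice should improve across trials and freeze substantially on returning to the context. Dosing before training means that a deficit could reflect acquisition or consolidation.

If only shockwave tau impairs memory, that group should make more maze errors than the sham-tau group, most clearly in later blocks and on day two, and freeze less at 24 hours, while sham-tau mice resemble vehicle controls on both measures.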